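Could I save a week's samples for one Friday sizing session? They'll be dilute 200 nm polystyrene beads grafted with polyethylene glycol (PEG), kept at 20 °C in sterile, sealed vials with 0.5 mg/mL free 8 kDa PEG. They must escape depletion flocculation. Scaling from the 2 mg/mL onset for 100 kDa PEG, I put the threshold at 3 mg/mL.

Microbial growth is the obvious worry, but your vials are sterile and sealed.

More interesting is your transfer of a threshold between classes, which tends to understate their differences. Adult brain landmarks similarly predict too shallow a depth for the reversal of slow waves in rat pups. Your estimate is probably far too low: on such beads, short PEG can need 40–50 times the long-chain dose, around 80–100 mg/mL, possibly because it penetrates the coating.

That spoils experiments which must reach onset. Yours must stay beneath it, and 0.5 mg/mL is below either figure, so the error only widens your margin. Book the single Friday session, store the vials as planned, and size them normally.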